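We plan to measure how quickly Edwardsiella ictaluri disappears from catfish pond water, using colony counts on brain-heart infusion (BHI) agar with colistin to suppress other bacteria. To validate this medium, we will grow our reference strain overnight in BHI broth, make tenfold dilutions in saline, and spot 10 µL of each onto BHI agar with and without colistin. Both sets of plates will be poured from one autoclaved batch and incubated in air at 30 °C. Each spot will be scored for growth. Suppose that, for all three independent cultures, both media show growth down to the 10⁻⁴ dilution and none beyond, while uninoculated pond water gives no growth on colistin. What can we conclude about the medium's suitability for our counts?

An overnight broth culture of E. ictaluri that is properly turbid should hold roughly 10⁸ to 10⁹ cells per milliliter. A 10 µL spot of the 10⁻⁴ dilution would then carry 100 to 1,000 cells, and growth should continue to about 10⁻⁶ or 10⁻⁷. The observed endpoint implies only around 10⁶ to 10⁷ per milliliter. The two media agree, but both appear to fall about a hundredfold short.

This species grows slowly, so thin overnight cultures are possible, and no density was given. A random pipetting slip would hardly repeat three times, and brief exposure to saline should be tolerated. Colistin cannot explain a loss on plates that lack it. The temperature is suitable, although reading too early could reveal crowded spots while missing tiny isolated colonies.

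What concerns me more is that recovery need not be proportional to the number of cells deposited. Autoclaved rich agar exposed to air can contain peroxide. Thousands of cells together can destroy it with their pooled catalase, while scattered cells die. Both sets of plates came from one batch, so they would share that threshold and give matching endpoints. Pond counts will depend on isolated, stressed cells, for which such a defect would exaggerate the rate of disappearance.

Scoring tenfold spots as positive or negative could also hide a severalfold loss from colistin. The blank pond water plates support selectivity for that sample, but say nothing about recovery of the target.

I conclude that the medium is not yet validated for counting. I would run one quantitative comparison, spreading the same dilutions on both BHI media, each with and without catalase added after autoclaving, and counting colonies after a full three days. As an independent check, I would count the starting culture under the microscope, which would expose a simply thin inoculum. Rescue by catalase would point to peroxide and justify supplementing the counting medium. I am confident that the present result does not establish suitability, but only moderately confident that the agar is the cause.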